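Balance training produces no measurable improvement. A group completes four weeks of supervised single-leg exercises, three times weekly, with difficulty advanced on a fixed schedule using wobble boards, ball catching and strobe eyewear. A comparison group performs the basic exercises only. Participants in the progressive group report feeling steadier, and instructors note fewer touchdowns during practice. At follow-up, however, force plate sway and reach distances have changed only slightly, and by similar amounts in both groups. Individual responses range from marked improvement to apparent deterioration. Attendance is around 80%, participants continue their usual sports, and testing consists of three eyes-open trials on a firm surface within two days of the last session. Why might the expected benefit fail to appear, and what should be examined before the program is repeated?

The likeliest explanation is that the test misses what was trained. Balance gains are highly task specific, and eyes-open standing on a firm surface is easy enough to leave healthy, active people little room to improve. Fewer touchdowns in practice suggest learning, although instructors' impressions and feeling steadier are both open to expectation effects.

Measurement noise comes next. Three trials may give an unstable estimate, and the spread from improvement to deterioration could be ordinary day-to-day variation. Testing within two days of training, or just after sport, may add fatigue. The contrast between groups is also small: both do single-leg exercises and continue their sports, so this compares two programs over only twelve sessions, about ten of them attended. Finally, a fixed schedule will underchallenge some participants and overwhelm others. If it advanced by strobe level, check that each step actually raises sway or touchdowns. Higher levels usually block more vision but flicker more slowly, and in firm-surface single-leg stance they may add little difficulty once vision is blocked about half the time.

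Before repeating it, test 10 to 15 similar people twice, a week apart, and calculate the typical error and minimal detectable change. If the individual changes mostly fall within that range, do not interpret them as responders and nonresponders. In the existing data, compare follow-up scores adjusted for baseline and inspect the confidence interval, since a wide one means the study was inconclusive. Check whether poorer starters gained more in the progressive group than in the comparison group, and whether attendance mattered.

Next time, include a familiarization session and choose one demanding primary outcome, such as single-leg stance on foam or with strobe eyewear, averaged over three to five 20 to 30 second trials. Add a trained task and an untrained one, such as a hop landing, scored by a blinded assessor. Train for six to eight weeks, advance each person when they meet a touchdown criterion, and test three to seven days afterward with no hard exercise the day before. A usual-sport control group would show whether either program helps. If only the trained task improves on reliable tests, the fair conclusion is that the skill was learned but did not transfer.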